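A hasty reader sees nearly equal biofilm totals and decides that the bacteria ignored an oxygen substitute. But the assay dissolves stain from two places, a surface ring and a bottom film. The bottom can respond strongly while a heavy ring swamps the change. Any sum can bury one component's response under another's bulk.

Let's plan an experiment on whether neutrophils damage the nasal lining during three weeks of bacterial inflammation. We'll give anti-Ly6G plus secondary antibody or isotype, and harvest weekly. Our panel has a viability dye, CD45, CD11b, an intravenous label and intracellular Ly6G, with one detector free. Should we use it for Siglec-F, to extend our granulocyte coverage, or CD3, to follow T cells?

Think of the Ly6G gate as the well. It contains Siglec-F+ and Siglec-F− neutrophils, and without the marker we've dissolved them together. Suppose that the first group makes up a fifth and disappears, while the second sits unchanged like the ring. You'd see a 20% fall and say that the antibody had barely worked. And whereas you can see a ring by eye, these subsets need a stain chosen beforehand.

So take Siglec-F. Over weeks, this treatment can suppress the positive cells more reliably than the negative ones, through a mechanism that nobody knows. Other groups have had mixed results, which means that you must check your own animals. Set the boundary with a fluorescence-minus-one control. On days 7, 14 and 21, report both subsets' absolute counts and their depletion relative to that day's controls. If damage is unchanged and the Siglec-F− cells persisted, write that their role remains untested.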